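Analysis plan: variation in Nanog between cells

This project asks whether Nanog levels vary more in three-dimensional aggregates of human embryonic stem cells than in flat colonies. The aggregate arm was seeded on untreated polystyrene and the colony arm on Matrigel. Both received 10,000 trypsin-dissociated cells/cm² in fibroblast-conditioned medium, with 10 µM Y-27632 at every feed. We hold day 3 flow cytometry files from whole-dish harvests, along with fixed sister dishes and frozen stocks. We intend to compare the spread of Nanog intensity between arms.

Sparse human ES cells in conditioned medium with continuous 10 µM Y-27632 attach to untreated polystyrene and grow mostly apart. ROCK inhibition weakens their myosin II-dependent junctions, although colonies persist on Matrigel at this dose. Our "aggregate" files therefore probably describe separate, attached cells, and flow cytometry cannot reveal their former arrangement.

1. We will establish what each arm contains before comparing Nanog. We will image the floors of the sister dishes, looking for compact, separate cells with large nuclei.

2. We will stain for Oct3/4 and E-cadherin. The cell contact index is the number of Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. We will score about 50–100 cells in at least five areas, in three independent experiments. Total E-cadherin cannot substitute, because it may stay constant when junctions disappear.

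3. If the plastic arm is attached and its index is well below that of the colonies, we will relabel it "dispersed". Any Nanog difference will be reported as reflecting surface and cell contact together.

4. We will check identity before attributing variation to differentiation, confirming Oct3/4 and Nanog expression, three-germ-layer potential and colony recovery on Matrigel without inhibitor. Fresh dispersed cultures will be passaged every 3–4 days, since small clusters appear by day 5.

5. To obtain real aggregates, we will seed about ten million cells per untreated 10 cm dish in unconditioned medium without inhibitor. These embryoid bodies differentiate, so their Nanog distribution will not isolate an effect of geometry.

6. We will then calculate the coefficient of variation of Nanog intensity for each verified arm, treating independent experiments as replicates.

The expectation of dispersal rests on one laboratory's work, with attachment described qualitatively and no karyotypes reported. Our own images will decide the labels, and we will karyotype any cultures that we maintain.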